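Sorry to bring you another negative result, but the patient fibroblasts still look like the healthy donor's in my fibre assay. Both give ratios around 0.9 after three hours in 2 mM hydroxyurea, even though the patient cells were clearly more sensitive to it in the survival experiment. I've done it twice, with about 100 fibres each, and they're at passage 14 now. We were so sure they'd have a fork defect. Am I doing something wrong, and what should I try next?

You probably aren't doing anything wrong. My best bet is that three hours in 2 mM HU is too mild to reveal degradation. Try 4 mM for five hours after 30 minutes each of CldU and IdU, adding an eight-hour point if you can. Include untreated cells and a positive control, ideally BRCA2 siRNA in the donor fibroblasts, and score 150 to 200 fibres blind. If that control doesn't drop, troubleshoot the assay, starting with fresh HU and thorough IdU washout. If the patient ratio drops, check for rescue with 50 µM mirin.

If only the control drops, the patient cells may have a restart defect, which your current assay wouldn't detect. Label with CldU, stall with HU, wash well and release into IdU for 30 to 60 minutes, then count stalled forks, restarted forks and new origins. I'd run this alongside the first experiment.

A less likely possibility is that only one nascent strand is degraded, leaving the other to stain at full length. To check, permeabilise both lines after HU and spread with and without S1 nuclease digestion (20 U/mL, 30 minutes, 37°C), which removes single-stranded DNA. Look for patient-specific shortening that needs both HU and S1 and is rescued by mirin.

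Passage 14 is usually fine, but patient fibroblasts can age early. Compare EdU incorporation in both lines, and thaw earlier vials if they differ much. A second donor would also show whether your control is unusually HU resistant.

If protection and restart are both normal, look at CHK1 phosphorylation, γH2AX and micronuclei using the dose and duration from your survival experiment. Cells can be HU sensitive with perfectly protected forks, so both your results may be right.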